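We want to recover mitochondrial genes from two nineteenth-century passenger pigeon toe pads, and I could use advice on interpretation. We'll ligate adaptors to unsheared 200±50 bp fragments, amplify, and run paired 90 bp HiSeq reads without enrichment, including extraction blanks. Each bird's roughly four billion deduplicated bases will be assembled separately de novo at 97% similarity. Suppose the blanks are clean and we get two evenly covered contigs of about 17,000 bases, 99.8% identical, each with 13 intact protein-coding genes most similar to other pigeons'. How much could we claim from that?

With old toe pads, it is reasonable to ask whether the fragments are long enough to assemble. If yours prove shorter than intended, the mates will overlap and act much like single reads. That matters mainly for repeats, because deeply sampled 90-base reads can assemble a small, mostly unique genome through overlaps alone. Two evenly covered contigs of the expected length would show that this had worked, although the number of any tandem repeats in the control region could remain uncertain.

You might also wonder about nuclear copies of mitochondrial DNA. Your data give at most roughly threefold nuclear coverage, which is very unlikely to yield a continuous 17 kb contig in each bird, and thirteen intact genes, read with the vertebrate mitochondrial code, argue further against old insertions. Cytosine damage is similarly unlikely to matter much, since it is scattered among molecules and gets outvoted at the depth expected for mitochondrial DNA. The 97% assembly threshold cannot have merged the birds, because you assembled them separately.

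You could claim two essentially complete passenger pigeon mitochondrial genomes, including all thirteen protein-coding genes, recovered without enrichment or a reference. Clean blanks and two similar but distinct pigeon sequences support their authenticity, with the species name resting on the specimens' identification. They differ by about 0.2%, or roughly 34 positions, which is plausible within a species. Call them complete circles only if reads bridge the ends and resolve the repeats. They are suitable for mitochondrial phylogenetics, but two birds cannot establish species-wide diversity or population history.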